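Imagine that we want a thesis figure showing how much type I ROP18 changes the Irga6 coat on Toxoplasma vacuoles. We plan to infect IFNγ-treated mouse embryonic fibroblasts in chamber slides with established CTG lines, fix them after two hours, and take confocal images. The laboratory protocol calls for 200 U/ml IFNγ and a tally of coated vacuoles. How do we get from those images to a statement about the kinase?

A quick tally under that protocol would suggest that ROP18 does nothing, although it does reduce loading. We can derive a better design by following how each number is produced.

First, IFNγ induces Irga6, which accumulates on vacuoles. Call the mean amount on control vacuoles C and the mean with active ROP18 R. The fractional reduction is 1 − R/C, and its value depends on induction. In CTG-infected embryonic fibroblasts it is largest at 0.3 U/ml and detectable only below about 3 U/ml. Plentiful Irga6 might swamp the kinase, or the kinase might need partners from a virulent strain, but the cause is unsettled. Either way, dose is the decisive choice.

Second, a tally turns each amount into a yes or no. If a vacuole loses half its Irga6 but stays above the scoring threshold, its score is unchanged. We therefore need the amounts themselves.

Third, the reduction requires kinase activity, so an inactive kinase should behave like no added kinase. That gives us our controls, and the procedure follows.

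1. Induce parallel chambers with 0.3, 1, 3 and 200 U/ml, naming 0.3 as the main comparison in advance.
2. At each dose, infect with the CTG lines carrying active ROP18, kinase-dead ROP18-D394A and empty vector.
3. Stain them together and image the lines with matching, unsaturated settings. Move the main comparison to a higher dose only if control coats are too faint to measure.
4. Measure background-subtracted Irga6 intensity on about 40 vacuoles per condition, chosen without regard to brightness.
5. Calculate 1 − R/C against each control, and give the positive fractions beside it.
6. For direct evidence of modification, stain for Irga6 pT102 or pT108 with antibodies validated in Irga6-deficient cells. This works even at 200 U/ml, with weak pT108 staining expected on controls.

Build the figure around the 0.3 U/ml intensities, with the routine dose in a neighbouring panel.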